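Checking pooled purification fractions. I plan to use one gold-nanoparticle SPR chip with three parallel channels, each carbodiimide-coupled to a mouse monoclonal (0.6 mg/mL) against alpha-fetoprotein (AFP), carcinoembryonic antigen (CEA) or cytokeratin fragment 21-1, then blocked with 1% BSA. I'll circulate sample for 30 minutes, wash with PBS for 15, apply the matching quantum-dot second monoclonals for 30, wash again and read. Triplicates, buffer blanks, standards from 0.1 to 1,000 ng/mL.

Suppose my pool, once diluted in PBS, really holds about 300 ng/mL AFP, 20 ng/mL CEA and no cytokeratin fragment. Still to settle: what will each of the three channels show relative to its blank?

With AFP in fifteenfold excess over CEA by mass, it is worth asking whether it could register in the other channels. To give a false amplified signal, it would have to bind the wrong capture monoclonal, survive the 15-minute wash and then retain a labelled antibody. These three proteins are structurally unrelated, so appreciable cross-recognition is unlikely. Even if you mixed the second antibodies, AFP at roughly 4 nM would need cross-reactivity of a few percent to rival CEA at roughly 0.1 nM, far more than expected of specific monoclonals. Applying each second antibody only to its own channel makes it less likely still.

The quantum-dot conjugates could also stick directly to the surface. BSA blocking and washing should keep this small, and your buffer blanks receive the same conjugates, so it is accounted for. Purified fractions diluted in PBS should also be a good match for those blanks.

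Expect the AFP channel to show a large increase over its blank, corresponding to about 300 ng/mL, and the CEA channel to show a clear, probably smaller increase, corresponding to about 20 ng/mL. The cytokeratin fragment channel should be indistinguishable from its blank and be reported as not detected. Convert each signal with its own standard curve, since differing affinities and curvature at higher concentrations mean that the raw AFP and CEA responses need not be in a 15:1 ratio. Then multiply by your dilution factor to obtain the concentrations in the original pool.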